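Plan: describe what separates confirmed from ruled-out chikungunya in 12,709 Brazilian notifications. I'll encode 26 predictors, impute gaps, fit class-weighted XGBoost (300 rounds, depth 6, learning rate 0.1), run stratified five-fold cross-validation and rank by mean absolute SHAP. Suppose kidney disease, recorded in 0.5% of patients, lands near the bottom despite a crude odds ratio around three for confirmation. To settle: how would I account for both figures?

I first want to know what each number averages over. The odds ratio compares patients with and without kidney disease, whereas mean absolute SHAP averages over everyone, and only about 64 people have it. An odds ratio of three is about 1.1 in log odds. If the model learns that fully, those 64 each receive roughly +1.1 and everyone else roughly −0.005, giving a mean absolute value near 0.011. A symptom present in half the patients, with an odds ratio of just 1.3, would score about 0.13.

Could boosting itself be burying the effect? Each training fold holds about 51 affected patients, ordinarily enough to permit splits under default settings, and 300 rounds give ample opportunity. Shrinkage or noisy deep splits could alter the estimate, but it would need to be about ten times larger to rival that modest symptom. Even a perfectly fitted model would rank it low.

I also wonder what the preparation does to so rare a flag. Binary encoding preserves it, and filling gaps with the commonest value could hide some true cases but leaves it rare. Class weighting mainly shifts the baseline log odds. Stratifying by outcome doesn't balance kidney disease, so the roughly 13 patients per test fold will make its score wobble. Only imputation that created many hundreds of positives would change the picture, and that is unlikely at this prevalence.

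I would therefore report both figures as compatible: kidney disease is associated with confirmation in the few who have it, but contributes little to separating the whole cohort. I would show its prevalence, the odds ratio with its interval, and the mean signed SHAP among affected patients. That last value may fall below 1.1 through shrinkage or adjustment for age and other illnesses, but neither is needed to explain the low rank.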